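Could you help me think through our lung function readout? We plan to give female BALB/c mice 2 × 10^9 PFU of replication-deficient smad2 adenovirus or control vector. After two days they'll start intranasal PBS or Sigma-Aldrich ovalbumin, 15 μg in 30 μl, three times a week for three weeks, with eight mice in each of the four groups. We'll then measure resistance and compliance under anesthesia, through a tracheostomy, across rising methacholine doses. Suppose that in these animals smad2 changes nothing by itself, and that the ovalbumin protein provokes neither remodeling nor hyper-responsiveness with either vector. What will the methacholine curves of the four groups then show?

The main thing your supposition leaves open is what comes with the ovalbumin. Standard preparations carry endotoxin, which can alter airway function independently of the protein. However, 15 μg would deliver roughly nanograms or less per dose, perhaps tens of nanograms from a dirty lot, whereas direct endotoxin-induced hyper-responsiveness generally takes micrograms. Traces can promote sensitization to ovalbumin, but you have stipulated that the protein provokes no hyper-responsiveness. A few extra lavage neutrophils are more plausible than a shifted curve.

The adenovirus could also inflame the lungs at this dose. However, all four groups receive vector, and you measure about 23 days later, well after the acute response. Any residual effect should be shared, so it would not separate the groups.

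I would therefore expect four essentially overlapping dose-response curves. Resistance will rise and compliance will fall as methacholine increases, because normal BALB/c airways constrict readily. Baselines, sensitivity and maximal responses should be similar throughout, with both ovalbumin groups tracking the PBS controls and no separation between smad2 and control vector.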